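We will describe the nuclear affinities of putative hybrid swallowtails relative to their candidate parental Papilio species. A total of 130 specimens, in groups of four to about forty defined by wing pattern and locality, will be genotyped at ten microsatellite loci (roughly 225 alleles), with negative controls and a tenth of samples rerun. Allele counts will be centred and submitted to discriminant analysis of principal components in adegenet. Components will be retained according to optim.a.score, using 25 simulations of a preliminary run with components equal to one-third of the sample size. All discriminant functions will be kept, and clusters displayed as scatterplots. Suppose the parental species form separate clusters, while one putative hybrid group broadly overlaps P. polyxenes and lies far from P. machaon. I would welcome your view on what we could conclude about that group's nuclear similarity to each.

The signal begins as nuclear alleles, becomes fragment lengths, and is then reduced to principal components and plotted discriminant axes. Something can be lost at each step.

During amplification, primer-site mutations can hide alleles, a common problem in butterflies, and during sizing, unrelated alleles of equal length are merged. Reruns would reveal neither. To create the observed pattern, however, these errors would have to make the group resemble P. polyxenes specifically across several loci, while leaving the parents distinguishable. Some distortion is likely, but such a coordinated effect is not.

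At the next step, low-variance components are discarded, so the retention rule could affect the clusters. Keeping too many lets the analysis fit noise and exaggerate separation between predefined groups, whereas keeping too few can merge distinct ones. The preliminary run has about 43 components, which optim.a.score will reduce by penalising chance discrimination. Another rule might alter cluster tightness or the positions of four-specimen groups. Yet the contrast between the parents has evidently survived, and it is the contrast needed here. Overfitting would also tend to pull the hybrid group away from P. polyxenes, so their overlap is not readily explained that way.

Finally, a scatterplot leaves out the remaining discriminant axes. The group could separate from P. polyxenes on one of these, which is easily inspected since all are kept. That would qualify the overlap, but would hardly reverse its large distance from P. machaon on the leading axes.

The supported conclusion is that, at these ten loci, the group is much more similar to P. polyxenes than to P. machaon. This is compatible with predominantly P. polyxenes nuclear ancestry, including after repeated backcrossing, and is not the intermediate position expected of first-generation hybrids. It does not establish hybrid origin, give an ancestry percentage or exclude a small P. machaon contribution.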